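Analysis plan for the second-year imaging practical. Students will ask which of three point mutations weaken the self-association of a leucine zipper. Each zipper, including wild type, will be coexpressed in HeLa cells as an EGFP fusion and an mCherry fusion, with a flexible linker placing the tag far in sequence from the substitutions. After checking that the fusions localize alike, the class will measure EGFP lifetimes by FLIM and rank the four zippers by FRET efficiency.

Each class session will need eight dishes, since every zipper must be imaged both with its mCherry partner and as the same EGFP fusion alone.

A point-mutant construct can differ from wild type in unquenched lifetime by as much as the FRET effect, possibly through the substitution itself. This occurs in a GFP-tagged receptor with a distant mutation and normal localization. Our zippers may or may not do likewise, so a single wild-type reference could scramble the ranking. A reference that is too short understates FRET, and one that is too long exaggerates it.

Students will image about ten donor-only cells per zipper, keeping the compartment and settings fixed. They will calculate E = 1 − τDA/τD from amplitude-weighted lifetimes, where τDA is measured with mCherry and τD comes from that zipper's own donor-only dish. If a baseline stands apart, the demonstrator will record that fusion's emission spectrum before anyone attempts intensity ratios or distances.

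The class will rank the zippers on these individually referenced efficiencies, and the worksheet will have a τD column for each.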